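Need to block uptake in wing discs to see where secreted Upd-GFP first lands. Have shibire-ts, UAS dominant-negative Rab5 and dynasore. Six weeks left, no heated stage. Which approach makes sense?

Use shibire-ts, which acts within minutes and needs no heated stage if you fix the discs. Add tub-Gal80ts so expression starts with the block, because existing protein can mislead. Under a block, constitutively expressed Hedgehog accumulates basally, whereas newly induced Hedgehog forms apically biased puncta. Upd may differ, so compare both.

Shibire-ts is X-linked, so cross virgins to males carrying your driver and Upd-GFP now, and use male larvae. Meanwhile, build males also carrying Gal80ts and, ideally, UAS-shibire to rescue the source.

Raise larvae at 18°C, then use a water bath: about eight hours at 32°C in ventilated vials for induction, or 15, 30 or 60 minutes at 34°C for constitutive expression. Dissect straight into prewarmed fixative, since the block reverses quickly on cooling. Include unshifted and heated wild-type controls, and look for the earliest surface accumulation through the full depth, including the lumen.

- Dynasore, at about 80 to 100 µM for 30 minutes in serum-free medium, is worth trying while the cross develops, although it has off-target effects.
- Dominant-negative Rab5 is the weakest option, because it acts slowly and your driver would put it in the source rather than the receiving cells.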